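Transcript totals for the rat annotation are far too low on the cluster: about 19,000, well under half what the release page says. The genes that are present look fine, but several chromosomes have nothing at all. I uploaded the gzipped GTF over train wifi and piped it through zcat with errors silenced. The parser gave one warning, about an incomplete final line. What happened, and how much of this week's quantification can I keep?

Almost certainly the upload was cut short. zcat decompressed what arrived, its "unexpected end of file" error was silenced, and the GTF stopped mid-line, losing every later chromosome.

1. Run `gzip -t` on the cluster copy to confirm. If it passes, decompress again with errors visible and check your quota, since a full disk can also truncate output.
2. Download the same release directly to the cluster, verify the provider's checksum, and check the transcript total and chromosome list.
3. Rebuild everything derived from that GTF, including transcript FASTAs, indexes and transcript-to-gene tables, then requantify.

Plan on replacing all quantification that used it. With Salmon or kallisto, reads from missing transcripts can be assigned to surviving relatives, and TPMs are inflated, so even normal-looking genes are unreliable. Normalisation and differential expression need redoing too.

You can keep the FASTQs, trimming and read QC. BAMs aligned to the complete genome can be recounted, though I'd realign if the GTF supplied splice junctions. If your Salmon or kallisto index came from a separate, complete cDNA FASTA, the transcript estimates are fine and you only need to repeat the gene summary onwards.

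For the rerun, leave errors visible and add `set -euo pipefail` so that a failed zcat stops the script.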